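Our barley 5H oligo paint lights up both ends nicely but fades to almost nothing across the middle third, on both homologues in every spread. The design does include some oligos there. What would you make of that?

Most likely the oligos are too sparse there. Barley's huge pericentromeric regions are mostly repeats, so few unique oligos survive filtering.

1. Plot oligos per Mb along 5H. A trough matching the dim third largely settles it. To fill it, order a supplementary pool that brings density closer to that of the ends, keeping the repeat filter strict. If your probe is double-stranded with roughly 35 nt non-genomic flanks, first test whether co-hybridizing four dual-labelled secondary oligos brightens the middle enough. Use both flank sequences and their reverse complements to cover both strands.
2. If density is even and the middle is a separate subpool, check its yield and labelling, and remake it if poor.
3. If both look fine, compact chromatin may be limiting access, so try slightly longer pepsin treatment or denaturation.

For simply identifying 5H, the paint is usable as it is. For mapping central breakpoints, give the supplement its own colour so you can expose it separately.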